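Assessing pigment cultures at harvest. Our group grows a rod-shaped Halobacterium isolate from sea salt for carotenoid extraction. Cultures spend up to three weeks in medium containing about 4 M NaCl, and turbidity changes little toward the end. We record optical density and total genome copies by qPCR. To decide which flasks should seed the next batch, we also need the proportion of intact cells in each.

Use propidium monoazide (PMA) to block DNA from leaky cells. Added directly to medium, it leaves a few percent of dead cells looking alive, because salt weakens it and the S-layer probably limits access.

**Steps 3 and 6 are both essential.** Together they should suppress dead-cell signal by more than ten cycles. Expect nearer six without EDTA, and nearer three with a 100 bp product.

1. Prepare a young live control and a killed control (70°C, 10 minutes). Reserve aliquots of all cultures for plating and live/dead microscopy, so that handling damage can be detected.
2. Pellet cells and gently resuspend in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. The sugar supports live cells and preserves their signal. Less salt risks lysis.
3. Add 5 µl of 0.5 M EDTA in that buffer to break up the S-layer. After 10 minutes, look for spheres, increasing EDTA if necessary. Inspect the live control, since heated cells are already round.
4. Make two 0.25 ml portions and bring one to 50 µM PMA. Keep both dark for 10 minutes, shaking occasionally, to allow entry.
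5. Activate the dye by illuminating both for 40 minutes in a 24-well plate, 0.5 cm from 470 nm LEDs in a foil-lined box. Shake gently on ice to prevent heating, and adjust exposure using the controls.
6. Release DNA by vortexing 5 µl in 45 µl water for one minute. Use 1 µl per 10 µl qPCR, targeting about 580 bp, because longer templates more often carry a blocking lesion.
7. Subtract untreated from treated Ct to obtain ΔCt. With efficient amplification, the intact fraction is approximately 2^−(ΔCt − live ΔCt).

This procedure rests on one H. salinarum strain. Validate our isolate with 0, 25, 50, 75, 90, 99, 99.9 and 100% killed mixtures, requiring shifts near zero for live cells and at least ten for killed cells. Report modest losses as ranges, since halving survival moves Ct one cycle. Dead cells with sealed membranes count as alive.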